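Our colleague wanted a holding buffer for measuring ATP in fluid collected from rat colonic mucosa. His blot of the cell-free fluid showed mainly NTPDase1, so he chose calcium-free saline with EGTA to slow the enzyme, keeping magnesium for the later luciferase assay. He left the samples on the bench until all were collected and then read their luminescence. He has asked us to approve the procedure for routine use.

The buffer needs testing first, because it could increase ATP loss. NTPDase1 is also prominent among enzymes released from bladder lamina propria, yet EGTA with magnesium makes that mixture consume ATP faster and stop hydrolysing ADP, which accumulates. Evidence from other groups is mixed, so he must check the colon directly.

He should collect enzymes in normal saline, remove the tissue, and exchange portions on 10 kDa filters with identical washes. The key comparison is 1.8 mM calcium plus 1.2 mM magnesium against magnesium plus 5 mM EGTA. A portion with neither ion, containing EGTA and 5 mM EDTA, serves as the negative control.

Each buffer needs two reactions at 37°C, one with 2 µM etheno-ATP and one with 2 µM etheno-ADP. He should quench timed aliquots over an hour in cold pH 4 buffer and plot each HPLC species as a percentage of total etheno-purines, alongside enzyme-free blanks. AMP formation from ATP cannot replace the ADP reaction, because ENPP enzymes may bypass that step. Meanwhile, he should quench samples at collection.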